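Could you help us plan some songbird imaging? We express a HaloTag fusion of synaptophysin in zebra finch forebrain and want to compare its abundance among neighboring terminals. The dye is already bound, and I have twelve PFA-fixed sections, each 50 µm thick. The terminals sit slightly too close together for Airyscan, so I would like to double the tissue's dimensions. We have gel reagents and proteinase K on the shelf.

Expand the sections undigested, in pure water, using a lightly anchored, low-acrylate gel. Proteinase K can cut the dye-bearing tag away from its anchors and make terminals appear to contain less synaptophysin. Hot SDS also risks releasing labeled protein.

1. Treat one section with acryloyl-X (0.033 mg/ml in PBS) for an hour.
2. Agitate it on ice for half an hour in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml).
3. Polymerize for an hour at 37°C, then trim.
4. Wash in pure water three times, for an hour each.

Mouse brain prepared this way roughly doubles, so holding it back with PBS would sacrifice separation you need. Finch tissue may behave differently, and even mouse results differ among labs. Before committing the other eleven sections, compare before-and-after images for landmark distances, tears, distortion and regional fluorescence totals after background subtraction. Tougher or heavily fixed tissue may still need softening, in which case you should measure dye retention again.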